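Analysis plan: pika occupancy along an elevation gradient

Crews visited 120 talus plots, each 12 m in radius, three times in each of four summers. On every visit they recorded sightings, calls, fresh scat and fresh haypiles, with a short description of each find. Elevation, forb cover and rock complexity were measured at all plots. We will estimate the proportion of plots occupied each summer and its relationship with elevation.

We will first grade every observation as ambiguous or unambiguous, so that each sign's error rate can be estimated. Confident sightings, fresh mucus-bound scat, and fresh scat with a fresh haypile on the same visit will be unambiguous. Other fresh scat, lone haypiles and calls will be ambiguous, because old material can look fresh and outside callers can seem inside. Old sign and calls not clearly inside will score zero. Pooling everything would accept mistakes as pikas, tending to inflate occupancy and flatten the elevation effect.

Each plot-summer will have a state z ~ Bernoulli(ψ), with logit(ψ) depending on elevation. Each sign's binary visit record will follow y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with its own true (p) and false (f) detection probabilities. Unambiguous detections will have f = 0, forcing z = 1 and letting the model separate the rates.

We will fit by MCMC and run posterior predictive checks for each sign. We will then compare refits with no false detections, pooled signs and stricter grading, especially without the scat-plus-haypile rule, which rests on expert judgment.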